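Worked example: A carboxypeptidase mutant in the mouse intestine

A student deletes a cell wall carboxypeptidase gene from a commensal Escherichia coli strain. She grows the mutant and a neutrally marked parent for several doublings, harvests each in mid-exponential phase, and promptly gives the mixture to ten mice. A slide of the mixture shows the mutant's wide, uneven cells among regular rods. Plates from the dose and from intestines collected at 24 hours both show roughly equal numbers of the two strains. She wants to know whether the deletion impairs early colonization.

An apparently healthy shape mutant deserves a second look when the dose came from overnight cultures. Some such mutants recover normal form in stationary phase, so the animal never receives them in their vulnerable state. Here, however, the cells were harvested during exponential growth and were visibly abnormal in the dose. Stationary-phase recovery cannot explain the result, and the ordinary analysis applies.

1. Convert the colony counts to viable numbers for each strain, correcting for dilution and plated volume. Use plates with well-separated colonies.

2. Find the input ratio by dividing mutant by parent in the plated dose. Use this measured value even if the mixture was meant to be equal, since wide cells may give different viable counts at the same optical density.

3. Find the corresponding output ratio for each mouse, and divide it by the input ratio. This is the competitive index, or CI. A value of one means that the mutant held its share, whereas 0.1 would mean a tenfold disadvantage.

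4. Take the base-ten logarithm of each CI, treating the mouse as the unit of replication. Calculate the mean and its 95% confidence interval. For ten mice, the interval is the mean plus or minus 2.26 standard errors.

5. Raise ten to the power of the mean and of each limit to obtain the geometric mean CI and its interval. The lower limit shows how large a defect remains compatible with the data.

6. Report the estimate together with the host, the tissue, the 24-hour sampling time, and the exponential-phase inoculum.

If the interval is narrow and close to one, the student can conclude that the deletion has little effect on early colonization under these conditions, despite the altered shape. A wide interval would mean that the estimate is too imprecise to say. Her existing plates supply everything needed for this calculation.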